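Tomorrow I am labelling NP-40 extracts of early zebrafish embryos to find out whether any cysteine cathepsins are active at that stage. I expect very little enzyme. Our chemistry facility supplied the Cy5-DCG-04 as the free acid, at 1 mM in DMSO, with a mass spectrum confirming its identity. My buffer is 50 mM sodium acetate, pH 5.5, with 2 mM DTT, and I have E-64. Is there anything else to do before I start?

No, you can dilute your stock and label as usual. Extracts with scarce proteases can give mostly nonspecific bands when the probe is the standard ethyl ester, which is why that version benefits from an hour in dilute NaOH. Yours is already the free acid, so there is no ester to remove, and base would only risk damaging it. Pretreat a control with 10 µM E-64 for 30 minutes, then label both samples with 1 µM probe for an hour in the dark. Run the gel and count the bands that E-64 suppresses.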